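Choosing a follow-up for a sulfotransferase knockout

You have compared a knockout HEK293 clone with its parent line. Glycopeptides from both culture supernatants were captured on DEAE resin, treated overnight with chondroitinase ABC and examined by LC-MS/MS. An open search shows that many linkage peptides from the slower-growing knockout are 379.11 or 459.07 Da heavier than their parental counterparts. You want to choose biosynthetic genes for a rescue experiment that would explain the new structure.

Exclude incomplete digestion before choosing genes. These shifts match one uncleaved disaccharide, without or with sulfate. DEAE collects nucleic acids along with glycosaminoglycans, and they can hinder chondroitinase enough to make octasaccharides the main overnight product. A struggling clone may simply release more DNA.

To test this, split desalted eluate from each line. Digest one portion with benzonase (two hours, 37 °C) in 50 mM Tris-HCl at pH 8.0 with 2 mM MgCl2 and 1 mM CaCl2, and give the other buffer alone. Heat both, wash them on ultrafilters, and only afterward add equal doses of chondroitinase.

Quantify remnants of mass 993.2809 + 379.1115n + 79.9568s Da, covering zero to four additional disaccharides (n), variable sulfates (s) and optional sialic acid (291.0954 Da). Pool charge states, adducts and sulfate losses for each length.

If nuclease moves the knockout toward hexasaccharides and erases the difference, the preparation caused it. Inhibition has not been widely examined across cell lines, so let this control decide. Pursue rescue only if the difference survives cleanup and verified digestion.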